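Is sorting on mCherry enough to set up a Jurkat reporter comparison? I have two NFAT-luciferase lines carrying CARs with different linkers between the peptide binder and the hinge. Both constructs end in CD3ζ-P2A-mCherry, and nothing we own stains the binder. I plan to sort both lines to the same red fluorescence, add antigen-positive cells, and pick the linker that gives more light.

No, because equally red cells can contain very different amounts of CAR. One receptor may barely accumulate despite good mCherry, which would masquerade as a bad linker. First run a reducing western blot against cytoplasmic CD3ζ, with parental Jurkats alongside. Endogenous CD3ζ sits near 16 kDa, and your CAR is the extra, heavier band. Rely on mCherry matching only if that band is comparable after dividing by loading control and mCherry-positive fraction, bearing in mind that it measures total protein. If it is scarcely detectable, sequence the construct and retest without P2A-mCherry.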